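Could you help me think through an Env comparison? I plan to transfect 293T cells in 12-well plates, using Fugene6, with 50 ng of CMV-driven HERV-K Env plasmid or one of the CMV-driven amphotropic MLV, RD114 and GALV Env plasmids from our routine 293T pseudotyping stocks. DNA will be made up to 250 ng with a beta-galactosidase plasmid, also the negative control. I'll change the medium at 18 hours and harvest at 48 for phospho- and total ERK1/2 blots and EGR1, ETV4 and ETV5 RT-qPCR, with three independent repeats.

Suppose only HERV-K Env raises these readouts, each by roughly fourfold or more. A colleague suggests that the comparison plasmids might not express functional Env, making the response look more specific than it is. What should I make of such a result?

The signal begins with plasmid entering the cells. Each Env receives the same DNA dose, promoter and filler, so large differences in delivery are unlikely. Transcripts must then be translated, and the protein folded, cleaved and carried to the surface. Some will remain in the endoplasmic reticulum or be shed, and a comparator failing here could give a false negative. However, these plasmids are routinely used for pseudotyping in 293T cells, which requires exactly that processing of functional Env. Explaining away the contrast would take all three failing in the cells where they normally work. Surface levels may differ, but wholesale failure is improbable.

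The HERV-K transcript has another possible destination, since it can be spliced to encode Rec if the construct retains the splice sites. That would affect which product gets the credit, although Env remains the likelier cause. Checking the sequence, and using a Rec-deficient version if necessary, would settle it.

At harvest, untransfected cells dilute the response and phosphatases can erase ERK phosphorylation. Both tend to shrink differences, and neither should favour HERV-K. Total ERK corrects for loading, while EGR1, ETV4 and ETV5 report downstream activity through a separate extraction. Agreement at fourfold or more would be hard to produce through handling losses.

The result would therefore support ERK1/2 pathway activation by the HERV-K Env construct that these three other retroviral Envs do not share under the same conditions. The colleague's concern is largely answered by the plasmids' working history, and recent pseudotype titres from these stocks would document that.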